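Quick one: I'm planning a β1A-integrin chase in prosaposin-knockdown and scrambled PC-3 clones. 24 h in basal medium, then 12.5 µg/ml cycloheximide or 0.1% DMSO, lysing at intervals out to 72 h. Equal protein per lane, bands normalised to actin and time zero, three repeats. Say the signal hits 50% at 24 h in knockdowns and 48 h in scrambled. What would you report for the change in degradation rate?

For first-order loss, the rate constant is ln 2 divided by the half-life. That gives 0.029 per hour in knockdowns and 0.014 per hour in scrambled cells, predicting about 13% and 35% remaining at 72 hours.

Cell death deserves consideration, since prolonged cycloheximide follows starvation and prosaposin supports survival. However, detached cells remove both integrin and actin, so equal loading and normalisation largely cancel simple cell loss. At 48 hours, the expected signals are 25% and 50%. For death alone to create that gap, roughly half the knockdown lysate would have to come from cells that had lost integrin but retained actin. That is unlikely in washed, adherent cells, and the difference is already present at 24 hours. Toxicity is most likely to distort the 72-hour point, which should be excluded if the monolayers are deteriorating.

Actin also decays once synthesis stops, so the measured constant is integrin's minus actin's. If actin's half-life were roughly 100 hours in both lines, adding 0.007 per hour to each would make the ratio about 1.7. This would moderately reduce the fold change while preserving its direction and the absolute difference between rates.

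The result to report is an approximately twofold higher apparent β1A-integrin degradation rate after prosaposin knockdown, from 0.014 to 0.029 per hour, with the apparent half-life falling from 48 to 24 hours. These values should be described as relative to actin, under cycloheximide in basal medium.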